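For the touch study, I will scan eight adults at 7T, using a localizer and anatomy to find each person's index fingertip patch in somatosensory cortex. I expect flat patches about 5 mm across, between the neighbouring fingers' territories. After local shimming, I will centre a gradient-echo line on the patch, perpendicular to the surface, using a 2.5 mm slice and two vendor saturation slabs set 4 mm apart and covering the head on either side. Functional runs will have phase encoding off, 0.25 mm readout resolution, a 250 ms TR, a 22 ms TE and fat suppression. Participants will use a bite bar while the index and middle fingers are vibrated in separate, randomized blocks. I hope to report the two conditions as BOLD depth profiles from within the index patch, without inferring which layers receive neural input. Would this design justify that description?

A 4 mm gap centred on a 5 mm patch leaves me only half a millimetre on each side. The bite bar should limit movement, and flat cortex with a perpendicular line limits mixing across depths. Draining veins will weight the gradient-echo response toward the surface, but I am claiming only BOLD profiles, so that is acceptable. The harder phrase to justify is “from within the index patch.”

With phase encoding off, everything excited in the slice is summed at its readout position, and only saturation defines the line's width. Fat suppression deals with scalp lipid, but water outside the gap remains wherever saturation is incomplete. At 7T the transmit field is uneven, which shimming the static field does not correct, and some magnetization recovers before excitation. Slab edges also broaden with thickness. Slabs wide enough to cover the head could have transitions of several millimetres, far beyond my margin.

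What would that surviving signal do? If 100 mm of outside tissue retained just 4% of its signal, it would match my whole line, before coil weighting. Distant, inactive tissue would mostly dilute the percentage change, perhaps unevenly with depth. The middle finger's territory is more troubling, because it could sit under a soft slab edge at the same readout depths as my patch. Its ordinary response would then appear as a convincing middle-finger profile inside index cortex. Randomized blocks would not separate the two, and all eight participants could reproduce the error.

The design therefore does not yet justify my description, and I will pilot it before scanning the group. I will acquire phase-encoded images with the same slabs, TR, TE and flip angle, then overlay the finger localizer to estimate how much signal and response each depth receives from outside the patch. I expect appreciable leakage, though I cannot predict its size. Unless it proves too small to explain the middle-finger response or reshape the profiles, I will describe them only as centred on the index patch.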